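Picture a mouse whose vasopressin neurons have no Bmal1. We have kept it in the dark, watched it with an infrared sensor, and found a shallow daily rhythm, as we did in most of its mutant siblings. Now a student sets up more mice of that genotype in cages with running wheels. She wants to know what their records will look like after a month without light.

A sensor record comes from any movement, whereas a wheel record comes only from voluntary running, and the two can disagree. Although wheels give normal mice beautiful records, she should expect most of these mutants to lose their running rhythm after about ten to twenty days. So she should record all four weeks and run separate chi-square periodograms on weeks one and four, because early cycles can carry a whole-month test. Reports from different laboratories conflict, so she should check by keeping a motion sensor over each cage as well.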